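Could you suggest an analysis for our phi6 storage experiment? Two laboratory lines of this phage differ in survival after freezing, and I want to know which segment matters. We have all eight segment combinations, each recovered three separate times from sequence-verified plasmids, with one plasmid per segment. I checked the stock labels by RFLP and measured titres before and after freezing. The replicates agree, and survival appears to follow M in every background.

Go ahead with a standard comparison. Digest typing can mislead when stocks come from a coinfection, because both parents' copies of a segment may persist through dilution cloning. Your recoveries each received only one verified version of each segment, so there was no second copy to carry along. Chance mutations would hardly follow M across separate recoveries either. Calculate log10 surviving fraction for each stock, fit the origins of L, M and S as factors with recoveries as replicates, and report the M effect with its confidence interval.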